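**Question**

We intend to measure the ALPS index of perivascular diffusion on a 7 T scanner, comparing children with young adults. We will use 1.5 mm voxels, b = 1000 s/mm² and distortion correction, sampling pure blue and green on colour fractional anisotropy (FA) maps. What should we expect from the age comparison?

**Best answer**

Your groups differ in maturity, which may reach the score by another route. Such side routes make whichever group benefits look superior. In fungus-infected Arabidopsis, the least stunted families can seem resistant despite heavy colonisation, probably because they develop faster.

Your side route is left–right axons. Expect a boost for whichever age has more in the sampled voxels, which you could misread as perivascular development. I can't predict which age that is.

Crossing fibres inflate ALPS even in pure blue or green with normal FA, and I suspect that your smaller voxels won't escape them. Black out the map where λ2/λ3, the middle tensor eigenvalue over the smallest, exceeds about 1.8. Check in pilots of both ages that this darkens known crossings and spares coherent tracts. Then place regions outside the black, and see whether any age difference persists.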